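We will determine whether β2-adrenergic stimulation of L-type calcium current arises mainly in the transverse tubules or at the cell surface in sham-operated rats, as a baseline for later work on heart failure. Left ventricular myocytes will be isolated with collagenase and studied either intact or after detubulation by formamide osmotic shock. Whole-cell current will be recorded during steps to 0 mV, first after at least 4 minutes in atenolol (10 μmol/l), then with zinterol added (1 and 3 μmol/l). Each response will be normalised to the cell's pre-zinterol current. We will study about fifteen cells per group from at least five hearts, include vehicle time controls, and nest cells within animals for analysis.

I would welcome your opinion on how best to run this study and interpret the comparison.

Formamide washout makes myocytes swell briefly, pulling the transverse tubules away from the surface so that their channels no longer contribute to the recorded current. Could the shock also disable signalling and mimic a tubular location? It would have to inactivate the surface pathway, but formamide is gone before recording, and detubulated myocytes retain functional calcium channels and β-adrenergic regulation. That makes it an unlikely explanation for a lost response.

The design is sound. Confirm detubulation by membrane staining and a capacitance fall of roughly 25 to 30%, interleave both groups from each heart, and use the vehicle recordings to correct for rundown.

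Report absolute currents alongside the normalised responses. The zinterol-induced increment in detubulated cells estimates the surface contribution, and subtracting it from the intact increment estimates the tubular contribution, allowing for residual tubules. A response that largely disappears after detubulation indicates mainly tubular stimulation. An unchanged percentage increase means both populations respond similarly, whereas a larger one indicates preferential stimulation at the surface.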